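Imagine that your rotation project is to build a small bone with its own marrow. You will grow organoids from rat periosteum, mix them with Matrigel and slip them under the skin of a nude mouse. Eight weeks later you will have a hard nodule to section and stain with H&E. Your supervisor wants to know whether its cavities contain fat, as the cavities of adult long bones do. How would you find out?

You would be tempted to point at the round holes. But this kind of nodule has holes that pass for fat and take up neither perilipin antibody nor Oil Red O. Our best guess is leftover Matrigel, and it remains an inference.

So, before embedding, save some fixed tissue for the cryostat and let no lipid solvent touch it. Treat a sample of fatty marrow identically. Stain consecutive sections of both, one for perilipin, with an antibody that detects rat and mouse, and one with Oil Red O.

Is this sure to settle the matter? No. It is a workable test for fat, but lipid can be lost and stains can fail, which is why you carry the control. Even a clean negative cannot identify gel. For that, you must show matrix in the hole.

If the control fails or only perilipin appears, check your processing and repeat. With lipid alone, consider oil cysts or fat necrosis. With neither marker, write "non-adipocytic spaces." Tell your supervisor you have adipocytes when you see both.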